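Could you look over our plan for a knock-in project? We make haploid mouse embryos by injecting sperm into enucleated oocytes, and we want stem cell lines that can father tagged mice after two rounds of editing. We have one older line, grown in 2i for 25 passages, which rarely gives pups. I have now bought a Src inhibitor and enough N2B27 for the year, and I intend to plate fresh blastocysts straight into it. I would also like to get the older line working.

Order some serum before you plate. Outgrowths begun in serum-free medium generally cannot be passaged. Its job is brief, however, because cells kept in serum gradually lose paternal methylation at the H19 and IG differentially methylated regions (DMRs), even with your Src inhibitor present. Their ability to produce pups declines with it.

Prepare two media with identical additions: 1.5 µM CGP77675 and 3 µM CHIR99021 (together called a2i), 1,000 U/mL LIF and penicillin/streptomycin. The cells should have these additions and fibroblast feeders from the first day to the last.

Start the zona-free blastocysts in DMEM with 15% fetal bovine serum and the usual amounts of glutamine, nucleosides, nonessential amino acids and β-mercaptoethanol. Once they have been passaged once or twice, transfer them to equal parts DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. This early, permanent change is the most important step. Do all expansion, regular haploid sorting and editing in the serum-free medium.

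Measure both DMRs by bisulfite sequencing when the lines are young and again late. After each editing round, retest every clone and advance only those with high methylation at both. A good parent line can yield poor subclones, whereas a high passage number alone is no reason to discard one. Collect pups by caesarean so that you see any with retarded growth, a warning of lost imprints.

Sequence the same regions in your older line, and replace it if they are depleted. Serum-free a2i would raise its global methylation without bringing back the imprints or its developmental potential.

Only a few C57BL/6 and hybrid lines support this schedule, up to roughly passage 60, and the effect of serum has not been separated from the other medium changes. Keep checking your own lines, and include the Rasgrf1 DMR if it matters to your mice, because its retention is not assured.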